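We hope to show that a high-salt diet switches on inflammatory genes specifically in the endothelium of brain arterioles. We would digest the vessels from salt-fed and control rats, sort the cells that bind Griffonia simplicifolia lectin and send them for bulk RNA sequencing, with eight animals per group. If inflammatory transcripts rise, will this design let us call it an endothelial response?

It won't as it stands, because you could be sequencing smooth muscle. That is what this lectin labels, leaving endothelium unstained, when rat brain arterioles are dissociated with Liberase TM and trypsin and stained in EDTA-containing buffer. Experience differs across labs, so first co-stain your own digest with lectin, anti-CD31 and anti-CD11b. Regard cells carrying lectin without either marker as probable smooth muscle until Acta2 and Myh11 expression confirms it. To support an endothelial claim, make your libraries from live CD31-positive, CD11b-negative cells in both diet groups.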